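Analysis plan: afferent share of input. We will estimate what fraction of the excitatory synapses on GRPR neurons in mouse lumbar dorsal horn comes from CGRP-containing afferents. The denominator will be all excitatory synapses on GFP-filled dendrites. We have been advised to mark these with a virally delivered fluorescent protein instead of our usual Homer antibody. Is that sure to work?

Many synapses on these neurons stain very weakly for Homer, so an antibody-based denominator would probably be too small. Yes, Cre-dependent PSD95-tagRFP reveals sites where Homer is barely visible, and it labels most spines. Exact totals are not guaranteed, since the two counts have never been compared and extra PSD95 might alter synapses.

We will co-inject the tag and GFP viruses, analyse dendrites expressing both, and check spine density against fill-only animals. Puncta will be selected with bouton channels hidden. We will divide those facing CGRP boutons by all those facing glutamatergic boutons.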